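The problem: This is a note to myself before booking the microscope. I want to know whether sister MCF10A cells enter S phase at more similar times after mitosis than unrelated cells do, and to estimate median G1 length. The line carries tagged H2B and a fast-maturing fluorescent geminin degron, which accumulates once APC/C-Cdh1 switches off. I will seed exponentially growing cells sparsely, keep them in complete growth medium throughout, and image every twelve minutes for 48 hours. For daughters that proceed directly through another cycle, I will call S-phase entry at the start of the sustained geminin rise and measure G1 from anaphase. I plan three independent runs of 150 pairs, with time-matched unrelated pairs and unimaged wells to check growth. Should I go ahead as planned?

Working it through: Your first constraint is whether 48 hours is long enough. MCF10A cells in complete medium typically cycle in about 14 to 20 hours, with G1 lasting several hours in daughters that continue directly. Divisions during the first day and a half therefore leave at least twelve hours of follow-up. The last births will be uninformative, but there is ample room to collect 150 pairs without depending on them.

Could the culture change underneath you? Two or three doublings give four to eight times the starting number, which sparse seeding should accommodate without serious crowding or growth factor depletion. Any gradual drift also affects your time-matched unrelated pairs, so shared birth time alone should not create sister similarity.

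The reporter deserves a closer look, because it marks APC/C-Cdh1 inactivation rather than DNA synthesis itself. In unperturbed MCF10A cells, those events are known to lie close together. They can separate under stress or drug treatment, but you are following cycling cells in full medium. Fast maturation should leave a detection lag of tens of minutes, modest against G1 and largely cancelling in differences between cells. Calling the start of the rise also reduces the chance that inherited reporter brightness makes sisters look alike.

Twelve-minute sampling adds only several minutes of uncertainty to each event, against variation likely measured in hours. About 240 exposures per channel could stress the cells, but this is an ordinary imaging load, and your unimaged wells should reveal substantial slowing. Some daughters will pause in quiescence, although you have already limited the measurement to those proceeding directly, and the median will describe that population.

Finally, 150 pairs gives a standard error of about 0.08 or less on a correlation, enough to see moderate sister resemblance within each of the three runs. I am confident that the design can answer both questions, so book the microscope and run it as planned.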